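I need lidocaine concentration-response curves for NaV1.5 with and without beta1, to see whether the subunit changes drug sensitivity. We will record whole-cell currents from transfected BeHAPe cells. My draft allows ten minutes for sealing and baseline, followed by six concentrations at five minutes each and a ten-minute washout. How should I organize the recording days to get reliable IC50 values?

Your sequence takes 50 minutes, but BeHAPe cells keep good morphology for only about 30 in bath solution. Test two concentrations per cell, plan on one cell per dish, and pool responses normalized to baseline.

Getting seals also means avoiding fresh medium and shear, which cause blebbing. Start over a week early, collecting and filtering medium from a culture held confluent for a week. The day before recording, lift cells with Versene, wash and resuspend in this conditioned medium, and strain through 10 µm mesh with very little pipetting. Plate them sparsely in the same medium.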